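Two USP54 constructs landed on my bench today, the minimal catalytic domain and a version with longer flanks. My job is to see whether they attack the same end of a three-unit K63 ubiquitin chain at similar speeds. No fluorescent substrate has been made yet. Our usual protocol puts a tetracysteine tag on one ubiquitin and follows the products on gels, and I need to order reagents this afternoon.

The dye on this order matters more than anything else. Our tetracysteine protocol calls for FlAsH, which reduces USP54 activity. Both constructs could look sluggish, and I cannot assume they would suffer equally. I am ordering TAMRA–maleimide.

I also need ubiquitin with a short, single-cysteine tail in place of its terminal glycine, which confines it to the proximal position. I will incubate a tenfold excess with 180 µM K63 diubiquitin, E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C, collect the trimer by cation exchange, couple the dye, quench and purify.

For each construct, unlabeled trimer will set the starting dose. Next comes a matched Coomassie comparison with the fluorescent trimer. If that one lags, raising the dose would merely conceal the interference, so I would test dye-free tagged chains and unlabeled chains spiked with dye.

Once the substrates match, I can sample over 1–60 minutes and compare apparent rates from exponential fits. A fluorescent monomer appearing first places the cut beside the proximal unit, whereas a fluorescent dimer places it at the far end.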